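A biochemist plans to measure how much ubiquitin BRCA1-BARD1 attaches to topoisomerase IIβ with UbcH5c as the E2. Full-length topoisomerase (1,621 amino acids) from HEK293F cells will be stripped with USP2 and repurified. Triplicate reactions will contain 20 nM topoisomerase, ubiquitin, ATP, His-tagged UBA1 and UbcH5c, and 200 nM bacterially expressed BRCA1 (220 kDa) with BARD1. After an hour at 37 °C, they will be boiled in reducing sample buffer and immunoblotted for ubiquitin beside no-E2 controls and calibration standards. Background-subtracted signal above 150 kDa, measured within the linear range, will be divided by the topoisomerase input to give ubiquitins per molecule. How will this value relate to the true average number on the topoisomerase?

A ubiquitin blot detects ubiquitin on any protein, and BRCA1-BARD1 with UbcH5c readily ubiquitinates itself. Reducing buffer removes thioester-linked ubiquitin from the E1 and E2, but leaves these isopeptide conjugates intact. BRCA1 starts at 220 kDa, so all its full-length modified forms fall in the measured region, overlapping those of the roughly 180 kDa topoisomerase. Heavily modified BARD1 and UBA1 may add more.

The amounts make this serious. BRCA1 is in tenfold molar excess, so just one ubiquitin per BRCA1 would add ten apparent ubiquitins per topoisomerase. The no-E2 control cannot correct for this, because omitting E2 also abolishes autoubiquitination, and USP2 treatment only removes ubiquitin present beforehand.

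The value will therefore overestimate the true average, probably many times over, and could be large even if the topoisomerase is unmodified. A reaction without topoisomerase will reveal the background, but subtracting two large signals is unreliable. Instead, denature the finished reactions, dilute them, immunoprecipitate the topoisomerase, confirm that BRCA1 is absent, and divide the ubiquitin signal by the topoisomerase recovered.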